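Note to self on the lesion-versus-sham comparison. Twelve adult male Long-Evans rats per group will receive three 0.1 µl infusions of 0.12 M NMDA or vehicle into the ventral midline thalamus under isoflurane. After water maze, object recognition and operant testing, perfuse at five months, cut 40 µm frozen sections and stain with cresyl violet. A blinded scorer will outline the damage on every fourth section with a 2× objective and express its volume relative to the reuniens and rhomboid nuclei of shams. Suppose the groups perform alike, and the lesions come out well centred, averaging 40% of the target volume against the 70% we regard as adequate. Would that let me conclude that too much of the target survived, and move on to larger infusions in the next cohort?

A well centred lesion argues against a placement problem, and blinding protects me from scoring by expectation. Every fourth 40 µm section gives 160 µm spacing, which is ample for nuclei extending over millimetres. Shrinkage during processing should affect both groups similarly. None of these would readily turn 70% into 40%.

But 40% damaged means 60% surviving only if the dead tissue still occupies its original space, and I am looking five months after the infusion. By then debris has been cleared, gliotic tissue has usually contracted, and neighbouring structures or the third ventricle may have moved into the gap. The scorer can outline only the scar that remains, while my denominator comes from intact shams. As an illustration, a lesion that destroyed 80% of the target and then contracted to half its size would score 40%, with only 20% surviving. At 2×, cresyl violet could also make neuron-depleted tissue full of glia look spared. Both errors would understate the lesion, although results on this differ between labs and I don't yet know whether either error is large here.

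Does the similar performance independently point to a small lesion? It doesn't, because I would see the same thing if these tasks did not need the nuclei, if the rats had compensated, or if twelve per group missed a modest effect. If the lesions are already adequate, larger infusions could spread into adjacent thalamus and produce a deficit that I would wrongly credit to reuniens and rhomboid.

What I need is the amount of surviving target, and the existing slides can give me that. If the volume still containing neurons is about 60% of the sham volume, my original reading holds. If it is 30% or less, the lesions met our criterion, and the behavioural null has to be taken seriously.

So no, I am confident that the 40% figure alone cannot support that conclusion. I will have the blinded scorer outline surviving reuniens and rhomboid tissue in both groups at matched levels, confirming neurons at higher magnification, and I will increase the infusions only if clearly more than 30% remains.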